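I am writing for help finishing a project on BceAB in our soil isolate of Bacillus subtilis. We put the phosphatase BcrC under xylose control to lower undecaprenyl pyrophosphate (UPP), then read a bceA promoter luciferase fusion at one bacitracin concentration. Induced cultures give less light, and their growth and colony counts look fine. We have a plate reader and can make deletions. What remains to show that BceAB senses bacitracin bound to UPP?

At low occupancy, the concentration of a drug-target complex is about [drug][target]/Kd, where Kd is the dissociation constant. Changing UPP should therefore change how much bacitracin a given response requires. One dose cannot show that, and excess BcrC can halve reporter output nonspecifically in healthy cells. For now, your result is inconclusive.

1. Delete bcrC so that UPP accumulates, which may give a cleaner answer than depletion. If you have a pathway model, check that neighboring intermediates should be spared.

2. Expose the parent, deletion and overproducer to a full series of subinhibitory doses, reaching the plateau if possible. Include zero drug to see whether UPP alone signals. Read luminescence per OD at an early steady state, around 30 minutes.

3. Compare raw plateaus, then scale each strain from its own minimum (0) to its own maximum (100). Fit y = 100/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. Test shared against separate EC50 values with an extra sum-of-squares F test.

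4. Repeat with mersacidin, which activates BceAB through lipid II, and with nisin on a PsdAB reporter. These are the decisive controls. Neither colony counts nor inactive BcrC can replace them, since catalysis itself may upset the pathway.

5. Complement the deletion. Because BceAB controls its own production, also confirm the effect with bceAB under an independent promoter.

You can claim support for UPP dependence if the deletion lowers the bacitracin EC50 while curve shape and controls stay the same. A lower plateau, overlapping scaled curves and similarly weakened controls indicate a general effect. Severe depletion could also lower the plateau, so let the controls decide.

Even a clean shift does not prove binding. The approach rests on modeled UPP pools in one species, and other labs report mixed results, so check it in independent clones of your isolate and measure UPP if you can.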